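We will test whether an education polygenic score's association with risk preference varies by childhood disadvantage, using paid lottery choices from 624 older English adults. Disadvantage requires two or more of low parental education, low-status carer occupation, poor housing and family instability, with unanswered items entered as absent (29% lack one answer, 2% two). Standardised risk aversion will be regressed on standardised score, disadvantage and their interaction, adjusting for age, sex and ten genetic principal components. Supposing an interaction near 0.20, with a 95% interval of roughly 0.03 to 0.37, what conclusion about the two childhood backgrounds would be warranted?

Let's imagine our conclusion proves wrong although the model checks looked fine, and walk backwards. Age, sex and ancestry adjustment cannot tell us whether people were put in the right childhood group. Entering blanks as absent can only move truly disadvantaged people into the comparison group, and with 31% missing something, we should count how many could move.

Someone with two reported adversities is disadvantaged regardless, and someone with none and one blank cannot reach two. So we mainly care about people with exactly one reported adversity and a blank concealing another. We have about 190 incomplete records. If roughly a third have exactly one adversity, and a third to a half of their blanks hide another, we misplace about 20 to 30 people. In a comparison group of perhaps 400 to 450, that pulls its slope roughly 5 to 8% of the way towards the disadvantaged slope, shrinking the interaction by about 0.01 to 0.02. To manufacture 0.20 instead, those few people would need an extreme score-to-risk relationship unlike either group's, and nothing here suggests that. We can check by recoding blanks as present, but mild dilution is the likely effect.

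Next, could we misread the coefficient? With disadvantage coded as one, it gives us a difference between slopes. Slopes of −0.20 and zero would produce it, as would −0.10 and +0.10, so we need the score's main coefficient before saying where the association is stronger or whether it reverses.

We can therefore conclude that the association differs by childhood background: each standard deviation of polygenic score predicts about 0.20 standard deviations more risk aversion in the disadvantaged group than it predicts in the other group. The interval excludes zero but allows anything from a slight to a substantial difference. We should report both slopes with their intervals, as an association among older English adults that does not establish that disadvantage causes the difference.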